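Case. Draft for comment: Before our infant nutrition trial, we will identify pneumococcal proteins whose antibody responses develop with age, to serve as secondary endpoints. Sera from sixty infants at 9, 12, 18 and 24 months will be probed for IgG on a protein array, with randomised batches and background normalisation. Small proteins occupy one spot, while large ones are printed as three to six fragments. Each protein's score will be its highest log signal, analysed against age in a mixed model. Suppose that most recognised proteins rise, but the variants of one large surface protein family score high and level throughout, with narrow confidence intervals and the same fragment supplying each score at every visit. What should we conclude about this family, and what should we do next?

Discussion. A high, level score could mean that the response to this family matures before nine months, but other processes could draw the same line. Maternal IgG is a poor candidate. With a half-life of about a month, less than one percent remains at nine months, and it could not sustain a plateau to two years. Batch effects or a general assay failure are also unlikely, given randomisation and the rises in other proteins.

The scoring rule is a stronger candidate. Because the same fragment always wins, each variant's trajectory describes only that fragment. If it reads 40,000 units throughout while another climbs from 500 to 8,000, a sixteenfold developing response leaves the score untouched. Single-spot proteins cannot be masked in this way, so their rises offer no reassurance. Agreement among variants adds little, since related proteins may share the dominant region.

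That fragment could be level because it carries a conserved epitope recognised early, perhaps through carriage or cross-reaction with oral streptococci, both known to be common in infancy. Antibodies to variable regions might accumulate more slowly as new strains are encountered. Alternatively, the spot or scanner could be saturated, in which case even the winning response may be rising. Narrow intervals would fit a ceiling well, as infant antibody levels commonly differ tenfold or more. Constant nonspecific binding to the fragment would hide its neighbours just as effectively.

The only secure conclusion is that the brightest fragment's measured signal does not change with age. A hidden rise elsewhere in the family seems more likely than not, although these scores cannot demonstrate it.

The family should therefore remain a candidate while the existing data are refitted fragment by fragment, with an age-by-fragment interaction, which requires no more serum. If the dominant spots lie near the top of the array's range, paired 9- and 24-month sera from about ten infants should also be rerun at tenfold and hundredfold greater dilution. Any fragment showing a clear rise within the measurable range should go forward as an endpoint in its own right.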